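An hour at 37°C, then another spin: that is the extra treatment that helps over-sonicated bacterial extract make protein again. Properly sonicated BL21 Star extract doesn't need it. The treatment possibly clears material released by harsh lysis. What I take from this reading is that a step can be dispensable under moderate conditions and valuable under severe ones.

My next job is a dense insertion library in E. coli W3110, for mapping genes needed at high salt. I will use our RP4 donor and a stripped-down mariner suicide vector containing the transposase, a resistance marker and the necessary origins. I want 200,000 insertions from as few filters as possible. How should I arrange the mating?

Wanting few filters pushes me to drive each one hard. Past some point, harder processing damages what I hope to collect, and omitted safeguards begin to matter. Donor excess would be my sonication energy, and surviving mutants my active extract. I could end up with a sparse library and mistake its gaps for essential genes.

The omitted safeguard here, which I couldn't have deduced from extracts, is entry exclusion. Without it, ordinary suicide vectors leave recipients exposed to repeated, sometimes lethal mating. No later clean-up will revive them, so I need the RP4 gene trbK expressed from the incoming DNA itself.

I'll build one version with trbK inside the transposon, the tested position, and one with it in the backbone, which is unproven but should leave insertions more neutral. Both will go against the parent vector at 1:1 and 10:1, in triplicate, with donor-free survival controls. I'll choose on edited cells per filter and then confirm by sequencing unique insertions.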